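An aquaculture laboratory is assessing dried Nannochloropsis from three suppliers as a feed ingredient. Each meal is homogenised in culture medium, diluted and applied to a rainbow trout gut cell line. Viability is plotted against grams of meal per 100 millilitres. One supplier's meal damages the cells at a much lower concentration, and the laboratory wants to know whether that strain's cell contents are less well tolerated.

Drying deposits dissolved material onto algae, so dose c also delivers residue f × c. If cells tolerate residue up to T, the measured limit cannot exceed T/f, however benign the strain. Since f varies between meals, reduce it physically: gently suspend at 10% w/v in isotonic medium, pellet, decant and repeat, then resuspend and homogenise. Titrate washed extract, unwashed extract and washes at equal meal equivalents, checking protein and pigment for leakage. Salts are only suspected, and the benefit needs confirming in trout cells. For judging the whole feed, both fractions count.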